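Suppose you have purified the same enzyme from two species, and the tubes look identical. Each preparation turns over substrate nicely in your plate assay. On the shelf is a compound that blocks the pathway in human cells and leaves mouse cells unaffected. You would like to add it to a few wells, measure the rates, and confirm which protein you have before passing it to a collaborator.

First, titrate that compound against verified samples of both enzymes in the very assay you will use. Then test at the geometric mean of the two IC50 values, the square root of their product, and let your curves set the limits. Why bother? Selectivity in cells can become a modest window with purified protein. Take iFSP1, which is human-specific in cells. With NADH and resazurin, its IC50 is roughly 0.33 μM for human FSP1 and 13 μM for mouse. Thirty micromolar hits both hard, so you would reject good mouse enzyme. About two micromolar separates them.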